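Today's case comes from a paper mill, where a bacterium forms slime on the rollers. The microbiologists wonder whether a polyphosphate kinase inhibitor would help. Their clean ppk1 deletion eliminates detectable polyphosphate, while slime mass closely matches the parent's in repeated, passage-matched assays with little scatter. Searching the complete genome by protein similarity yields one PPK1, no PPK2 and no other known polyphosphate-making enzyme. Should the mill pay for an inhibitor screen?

Ordinarily, we delete the gene, confirm that the product falls, and drop the target if the behavior survives. The weakness is that a second copy can govern the behavior while adding almost nothing to the measured pool. Acinetobacter baumannii illustrates this, since cells without PPK1B are short of polyphosphate but still build biofilm, and cells without PPK1A show the converse. That pattern has mixed support from other laboratories, so whenever you find two copies, check it by measuring product and behavior in a mutant of each.

Now look at the mill's genome. It is complete, it was searched by protein similarity, and it encodes one enzyme for this reaction. Deleting that gene has covered everything that a selective inhibitor would be aimed at. There is no paralog to knock out and no combined mutant to build.

The ordinary reading therefore stands. Report that PPK1 is dispensable for slime formation in this strain under these conditions, and advise the mill to spend its screening money on another target.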